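A PET scan with glowing bones seems to show that injected, radiolabelled cells have settled there. Yet dying cells shed their metal label, which reaches bone by itself. A metal-binding drug, given beforehand, diverts much of it for excretion. Labels that travel independently are best caught before they lodge.

**Worked case**

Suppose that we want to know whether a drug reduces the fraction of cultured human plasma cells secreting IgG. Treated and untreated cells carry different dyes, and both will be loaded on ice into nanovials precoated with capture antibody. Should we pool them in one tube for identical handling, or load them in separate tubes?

Pooling lets one population's product reach the other's detectors, and any signal that stays where it lands will then overstate local activity. IgG is the escaped metal here, and a silenced cell's nanovial is the bone. Untreated cells would make treated ones look active, understating the drug's effect.

Separate tubes are therefore safer, but secretors can still label non-secretors within each tube, even in the cold. Mix unconjugated soluble anti-IgG into each suspension at about 25 µg/mL before adding it to the nanovials. Whereas the PET drug is continued throughout imaging, this blocker must be withdrawn, because released IgG is also what we want to measure. After loading, rinse twice with cold buffer on a strainer. Warm in blocker-free medium for about 30 minutes only, so that saturation does not conceal partial inhibition.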